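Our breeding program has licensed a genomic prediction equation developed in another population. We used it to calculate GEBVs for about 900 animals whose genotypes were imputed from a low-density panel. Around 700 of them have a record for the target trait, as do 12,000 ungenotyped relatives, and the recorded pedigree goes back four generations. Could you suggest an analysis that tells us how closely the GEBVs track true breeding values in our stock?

Fit GEBV and phenotype in a bivariate pedigree REML model, estimating both residual variances and the residual covariance. Although a zero GEBV residual looks logical, imputation and parentage mistakes can help pull its estimated heritability down to around 0.4.

Begin by discarding any training animals' records and fitting the GEBV alone, with a mean, an animal effect and a residual. A heritability well short of one calls for an audit of parentage, sample identity and imputation.

Then add the phenotypes, relatives included, with their fixed effects and an unstructured genetic matrix. Start from univariate variances and small covariances, requiring only positive definite matrices. Your 700 animals with both observations inform the residual covariance. Accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for trait and GEBV. Present it with GEBV heritability and both standard errors.

Suppressing the GEBV residual should multiply accuracy by roughly the square root of that heritability, while suppressing a positive residual covariance should raise it. These are theoretical biases, which a constrained refit lets you check. Adopt that refit only if the free GEBV residual converges to zero.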